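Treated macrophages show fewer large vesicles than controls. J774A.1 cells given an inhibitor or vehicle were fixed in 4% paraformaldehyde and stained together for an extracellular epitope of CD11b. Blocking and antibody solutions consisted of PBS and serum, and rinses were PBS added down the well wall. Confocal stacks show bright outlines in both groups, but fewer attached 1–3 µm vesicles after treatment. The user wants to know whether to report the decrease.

Compare the counts as usual, and report the decrease if it holds across independent cultures. Nothing described here calls for restaining.

Low counts become suspect when fixed cells have been permeabilized to reach proteins inside vesicles. As little as 0.01% SDS with 0.004% Triton X-100 can remove large vesicles while leaving their parent cells in place. That kind of staining calls for 0.0015% SDS with 0.0006% Triton and can still cost about half the vesicles. Here, the antibody binds the outer surface and no solution contained detergent, so detergent stripping cannot explain the difference.

Score vesicles above 0.5 µm through each complete stack, using the same threshold for both groups. Exclude bodies containing nuclear fragments with a DAPI counterstain. For each culture, divide total vesicles by total cells scored, and also record the fraction of cells bearing any, since cells do not secrete in step. Describe the outcome as a change in attached CD11b-positive vesicles, and keep the same gentle rinses for future batches.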